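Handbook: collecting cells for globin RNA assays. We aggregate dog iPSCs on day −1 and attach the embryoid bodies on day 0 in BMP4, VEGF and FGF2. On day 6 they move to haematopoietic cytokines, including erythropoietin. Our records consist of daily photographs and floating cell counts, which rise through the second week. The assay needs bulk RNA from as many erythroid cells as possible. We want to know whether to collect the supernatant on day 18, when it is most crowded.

Collect on day 18 as planned. Crowded supernatant is a misleading cue when the target is CD34+CD45+ progenitors, which appear around days 6–7 in these cultures and can vanish by day 9. This assay needs erythroid cells, and those are what accumulate later.

1. Continue feeding through day 18, spinning down spent medium and returning the pellet. This prevents each feed from discarding your material.
2. Collect the floating cells with a gentle rinse. Leave the attached layer behind, because its other cell types would dilute the erythroid RNA.
3. Count viable cells and examine a stained cytospin. Late floating cells should be overwhelmingly erythroid, but lines can differ.
4. Pellet the remainder and extract RNA promptly to limit degradation. No day 7 sort or daily CD34/CD45 staining is needed, since the assay does not depend on recovering progenitors.
5. Include embryonic, fetal-type and adult globin targets. This protocol appears to favour primitive haematopoiesis, so an assay for adult globin alone could miss much of the expression.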